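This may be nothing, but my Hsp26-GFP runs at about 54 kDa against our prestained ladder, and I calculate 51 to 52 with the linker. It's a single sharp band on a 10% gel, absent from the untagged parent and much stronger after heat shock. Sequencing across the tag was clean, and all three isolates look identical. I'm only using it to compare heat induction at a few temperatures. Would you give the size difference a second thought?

No, I wouldn't. A difference of 2 to 3 kDa at that size is within the normal accuracy of SDS-PAGE, especially against a prestained ladder. A single heat-inducible band that is absent from the parent, backed by clean sequencing, is convincingly your fusion.

Go ahead with the temperature comparison. Hsp26 induces very strongly, so just keep your brightest sample below saturation and normalize to a total protein stain.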